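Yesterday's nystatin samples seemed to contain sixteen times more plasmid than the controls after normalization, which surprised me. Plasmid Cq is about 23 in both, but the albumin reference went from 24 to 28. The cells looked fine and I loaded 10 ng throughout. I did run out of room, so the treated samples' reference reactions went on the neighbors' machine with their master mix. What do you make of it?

The sixteenfold increase is very likely an artifact of the second machine and master mix. Your plasmid Cq didn't move, and the four-cycle albumin shift accounts for the entire result. Different chemistry, optics and thresholds make those Cq values incomparable, and 10 ng of genomic DNA should give about the same albumin Cq in both groups.

Rerun treated and control DNA together on your machine with your mix, using both assays in triplicate and no-template controls. If space is tight, split by target, keeping all samples for each target on one plate.

- If albumin comes back near 24 in both, the run difference explains it, and nystatin had no detectable effect on plasmid per genome.
- If treated albumin stays near 28, remeasure the DNA with a fluorescent dye, since RNA can inflate absorbance readings and leave you loading much less than 10 ng.
- If the concentration is right, test a tenfold dilution. A shift well below 3.3 cycles suggests inhibition, so repurify and repeat both targets.

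If the treated DNA is used up, running your controls with the neighbors' machine, mix and threshold gives a rough correction, though I'd repeat the experiment before reporting it.

Before concluding that uptake is insensitive to nystatin, check that your dose blocks a control cargo such as labeled lactosylceramide, and that surface-bound plasmid isn't masking a decrease.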